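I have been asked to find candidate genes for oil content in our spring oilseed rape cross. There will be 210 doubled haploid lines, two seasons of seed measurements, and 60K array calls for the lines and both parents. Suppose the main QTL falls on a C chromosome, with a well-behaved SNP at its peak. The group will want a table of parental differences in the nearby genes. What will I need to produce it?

I first need to know that both parents have the segment. A SNP can segregate 1:1 and place a QTL correctly even when one parent's C segment has been replaced by a second A copy. That is known for one A05-for-C05 replacement. The probe probably reads the A copy, though it might read a linked sequence outside the deletion. These steps work either way, without being proven better than other routes.

First, and above all, I will open the unfiltered calls, since the missing-data filter would throw away my clue. I am looking for neighbours that fail together in one parent and about half the lines. I will classify every line by that block, ignoring the odd clean marker within it, and compare oil content between classes.

Second, I will Sanger sequence an amplicon inside the block from both parents, away from cleanly calling probes, with primers that bind both subgenomes. The intact parent must give double peaks at several bases that distinguish A from C, or I redesign the primers. Only one subgenome in the other parent supports loss, but neither shows duplication nor explains the clean SNP. Double peaks there leave the decision to read depth, because a duplicated A copy can carry some C-type bases.

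Third, I will map about tenfold long reads from the affected parent to the intact parent's assembly, exclude secondary alignments, and divide regional depth by the chromosome average. Replacement gives about zero on C and two on A, while unaffected regions give about one.

Fourth, I will use subgenome-specific 15-mers to find where reads switch subgenome, then amplify and sequence both junctions. Related lines may have different borders. Any junction assay needs validating on known heterozygotes, which it may confuse with homozygotes.

With normal neighbouring calls and normal depth for both copies in both parents, I will make the allele table. With a replacement, I will genotype presence or absence and tabulate the lost and duplicated genes.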